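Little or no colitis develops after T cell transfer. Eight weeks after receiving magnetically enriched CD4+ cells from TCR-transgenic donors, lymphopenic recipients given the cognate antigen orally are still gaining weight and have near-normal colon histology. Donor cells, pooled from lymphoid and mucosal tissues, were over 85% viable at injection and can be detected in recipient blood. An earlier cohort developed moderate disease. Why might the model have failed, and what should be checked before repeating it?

My best bet is that regulatory T cells came along with the donor cells. Total CD4 enrichment retains them, mucosal tissue adds more, and oral antigen can expand or induce them. Stain leftover inoculum and recipient colon for Foxp3 and the clonotype. Next time, sort CD4+ CD25- CD45RB-high cells from spleen and peripheral nodes, ideally from Rag-deficient donors, and transfer about 500,000. Even untreated Rag-deficient DO11.10 mice can carry gut Tregs, probably induced by cross-reactive food or microbial antigens. This varies between colonies and may not apply to your receptor, so stain an untreated donor's gut.

A microbiota shift comes next, so compare supplier, room, antibiotics and Helicobacter status between cohorts. Bedding from a susceptible colony may restore disease.

If donor cells are scarce and CD44-low in mesenteric nodes, check antigen dose, batch and intake, since detection in blood only shows survival.

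Pilot the repeat alongside polyclonal CD45RB-high cells. If those recipients also stay well, suspect the flora.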